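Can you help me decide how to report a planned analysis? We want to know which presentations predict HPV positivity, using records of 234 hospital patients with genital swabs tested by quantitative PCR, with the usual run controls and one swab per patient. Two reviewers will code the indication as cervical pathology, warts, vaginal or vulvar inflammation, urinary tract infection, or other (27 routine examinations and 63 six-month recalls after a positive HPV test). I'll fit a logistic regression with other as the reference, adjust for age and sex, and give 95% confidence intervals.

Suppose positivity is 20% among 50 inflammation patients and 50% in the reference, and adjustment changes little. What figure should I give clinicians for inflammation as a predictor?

Your numbers give an odds ratio of 0.25, but its meaning depends on who is in the reference group. Of those 90 patients, 63 were recalled because they had already tested positive. HPV often persists for six months, so that group is enriched for positivity, and adjusting for age and sex won't undo the selection.

This could explain the whole association. The reference contains 45 positives. If 40 of the 63 recalls were still positive, a plausible 63%, that would leave 5 of 27 routine patients, or 19%, essentially the same as your inflammation group. That split is only illustrative, but your records will give the real one.

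I wouldn't give clinicians 0.25 or suggest that inflammation predicts a lower risk. Report that 20% of tested inflammation patients were positive (10 of 50, 95% confidence interval roughly 11 to 33%). Then separate out the recalls and refit with routine examinations as the reference, restricting this comparison to women, since the indication is vaginal or vulvar. Expect an odds ratio much nearer 1, with a wide interval because you have at most 27 reference patients.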